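Can a cell change so much that the test for it stops working? Microglia, immune cells of the brain, are routinely selected by their CD11b. When they develop without the actin regulator Arp2/3, some lose much of this protein, for reasons still unclear, and standard selection can miss the most abnormal ones.

Similarly, after vaccination against a self antigen, receptor-binding probes can overlook weakened T cells in tumours, probably because binding needs more or better receptors. The mechanisms may differ, but both samples end up biased towards normality.

Exercise.

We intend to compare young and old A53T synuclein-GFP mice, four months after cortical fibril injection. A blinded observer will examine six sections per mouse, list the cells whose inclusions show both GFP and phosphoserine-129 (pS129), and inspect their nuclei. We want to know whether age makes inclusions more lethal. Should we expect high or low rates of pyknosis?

Solution. Expect misleadingly low rates. Cells reach the list through a marker, and a marker that fails with injury filters out the outcome. Like CD11b, pS129 has an unexplained negative subset, and these few inclusions often accompany pyknosis. Imagine 200 host cells, with pyknosis in six of eight negatives and two of 192 positives. The observer would report about 1% instead of 4%, and might miss an age effect.

Build the list from GFP morphology alone, accepting intense, compact or flame-shaped deposits. Annotate pS129 and pyknosis afterwards, and measure the negative share at each age. Also label astrocytes with GFAP and neurons with NeuN, and compare ages within each type. Astrocytes can hold about nine in ten late inclusions, and their long survival lowers the pooled rate further.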